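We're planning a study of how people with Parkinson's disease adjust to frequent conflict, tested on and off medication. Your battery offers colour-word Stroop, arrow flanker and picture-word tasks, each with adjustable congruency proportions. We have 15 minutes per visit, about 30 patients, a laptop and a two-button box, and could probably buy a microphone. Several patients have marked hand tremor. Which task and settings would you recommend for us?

I'd use the picture-word task with spoken responses and buy a headset microphone. Speech keeps hand tremor out of your response times, and pictures avoid the colour discrimination problems common in Parkinson's. They also provide enough items to separate general adjustment from learning particular pairings.

Run 16 practice trials, then two blocks of 120, one 75% and one 25% congruent overall. At three seconds per trial, that's 12 minutes plus practice and a rest. In each block, make 80 trials from four pictures that are 87.5% or 12.5% congruent, and 40 from four others that are always 50% congruent. The latter test general adjustment, although with so few trials you should stick to group conclusions.

Counterbalance medication and block order across patients, keeping each person's block order constant. Test at the same time of day, typically after 12 hours without levodopa for the off visit, as agreed with their neurologist, and an hour after dosing for the on visit. Analyse log response times to allow for general slowing.

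Save the audio and mark onsets offline, because voice keys miss quiet speech. Pilot with two or three patients off medication. If picture naming is difficult, use spoken colour-word Stroop after a colour check. If speech itself is the obstacle, arrow flanker suits your two-button box, though tremor will add noise.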